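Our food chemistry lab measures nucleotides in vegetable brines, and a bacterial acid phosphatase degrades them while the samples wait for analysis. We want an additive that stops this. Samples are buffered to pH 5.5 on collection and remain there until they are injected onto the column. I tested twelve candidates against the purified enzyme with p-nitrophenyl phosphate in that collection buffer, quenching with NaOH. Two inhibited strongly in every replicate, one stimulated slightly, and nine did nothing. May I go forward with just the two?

Yes, take those two forward. An acidic screen can mislead when the inhibitor will be used at another pH, or when the aim is to find anything that inhibits the enzyme, because a compound that is inactive or stimulatory in acid may inhibit near pH 8. Your samples stay at pH 5.5 from collection to injection, and you screened in that very buffer. A compound that worked only in alkali would protect nothing, so there is no reason to add an alkaline plate.

Run a dilution series of each hit in the collection buffer. Check that product accumulates linearly, subtract enzyme-free blanks containing the compound, and divide each rate by the vehicle rate. Choose a concentration comfortably above that needed for nearly complete inhibition.

Then test real brine, since p-nitrophenyl phosphate is an artificial substrate and the nucleotides may compete with your inhibitor. Spike in a known amount of nucleotide and measure recovery after your longest waiting time, with and without additive. Finally, check that the additive does not overlap your analyte peaks.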